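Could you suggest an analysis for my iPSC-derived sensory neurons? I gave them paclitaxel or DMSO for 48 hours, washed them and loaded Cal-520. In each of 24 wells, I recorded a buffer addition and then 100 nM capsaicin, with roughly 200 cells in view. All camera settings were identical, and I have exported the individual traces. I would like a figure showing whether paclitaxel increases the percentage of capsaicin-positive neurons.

Put a fixed ceiling on your response threshold before you compare the groups. Paclitaxel may make neurons respond to pipetting itself. Those transients would drive a purely buffer-based threshold so high that true capsaicin responses get rejected, which can erase or reverse sensitization.

1. Measure ΔF for both additions as the smoothed peak minus the preceding baseline, checking that cells recovered in between.
2. Pool the DMSO wells' buffer values. Choose one ceiling, C, above their noise but beneath obvious capsaicin responses. You need a visible gap for this.
3. In each well, count capsaicin responses exceeding min(buffer mean + 3 SD, C), using all its cells for the statistics.
4. Give the figure a second panel showing the percentage of buffer responses above C, which reports mechanical sensitivity.

Look at traces from capped wells, since a technically noisy well can yield false positives. Support for this rule comes from one culture system, so try neighboring values of C. Finally, capsaicin delivery also disturbs cells, so recheck the result among buffer-negative neurons, acknowledging that selection, and confirm it with a TRPV1 antagonist.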